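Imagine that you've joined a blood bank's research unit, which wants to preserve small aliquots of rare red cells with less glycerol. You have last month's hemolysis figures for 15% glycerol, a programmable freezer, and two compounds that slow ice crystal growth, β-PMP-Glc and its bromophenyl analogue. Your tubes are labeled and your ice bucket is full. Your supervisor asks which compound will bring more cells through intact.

Let the mixtures sit at room temperature for ten minutes before you freeze them. I know your instinct is to keep everything cold and hurry. Surely the compound works on the ice either way? But do that with 110 mM β-PMP-Glc and you should expect only about a fifth of your cells to survive, when glycerol by itself would save about a third. Allow five to ten warm minutes and you can keep about half. Your handling decides whether it helps or hurts.

Why? Perhaps glucoside left outside adds osmotic stress. We don't know, and the timing evidence covers just one compound. So try zero, five, ten and thirty minutes, on the bench and on ice, each beside its own glycerol control. Stagger your pipetting, because waiting too long loses benefit too.

Next, move the dose up and down. Will half as much give half the protection? At 55 mM, β-PMP-Glc can actually do harm. The bromophenyl compound, meanwhile, does better near 30 mM than at 55.

Now freeze. Start the ice at −5°C, pause five minutes, drop one degree per minute to −40 or −50°C, and only then go to −80°C. Move early and your control improves, concealing the benefit. Thaw a few companion tubes before that move to see when injury happens.

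Thaw at 37°C. Divide supernatant hemoglobin by total hemoglobin, multiply by one minus the hematocrit fraction, subtract the result from one, and multiply by a hundred. That's your percent integrity, and you choose by it, since a treatment can look excellent in an ice assay or harmless in unfrozen cells and still fail here.

Finally, measure methemoglobin, because intact cells can be badly oxidized. Recheck the timing if you change cells, volume or cooling rate, and remember that none of this shows the blood is fit to transfuse.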